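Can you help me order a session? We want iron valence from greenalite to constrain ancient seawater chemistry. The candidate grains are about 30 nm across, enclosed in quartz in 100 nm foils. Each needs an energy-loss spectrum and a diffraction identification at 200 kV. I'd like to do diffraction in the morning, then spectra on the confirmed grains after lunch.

You're identifying one crystal through another, and an enclosing lattice both swamps a small grain's reflections and scatters them into spurious spots. Gentle exposures through quartz could therefore make you discard real greenalite. The cure is to irradiate until the quartz amorphizes, which, for reasons unknown, happens before greenalite does. But surviving diffraction doesn't prove unchanged chemistry, so your afternoon spectra might reflect the morning's beam.

Reverse the order. Measure valence first with a defocused probe, and log each grain's position. Next take an initial pattern and illuminate the full selected area at ordinary imaging intensity, condensing only gradually if needed. Once the quartz spots and their double diffraction are gone, leaving a halo near 4 Å, record the plate edge-on. Assign its spectrum to greenalite only if the roughly 23 Å superlattice accompanies the 7.2 Å basal reflection.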